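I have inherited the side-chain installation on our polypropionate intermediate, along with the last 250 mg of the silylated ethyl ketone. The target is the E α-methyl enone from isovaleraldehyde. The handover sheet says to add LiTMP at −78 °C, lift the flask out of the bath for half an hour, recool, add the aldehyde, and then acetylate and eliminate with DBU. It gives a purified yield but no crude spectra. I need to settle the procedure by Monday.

The half hour out of the bath worries me most. A small flask will easily pass −30 °C, and with this kind of ketone that can mean about one part Z to three parts E two steps later. My instinct says that an E1cB elimination should erase the aldol stereochemistry, but I cannot rely on that, or on recooling. Perhaps a warmed enolate gives different adducts that eliminate differently. The purified yield tells me nothing about any Z left on the column.

I will put a thermocouple in the THF solution, at about 0.05 M, and add 2 equivalents of LiTMP at −78 °C. After 30 minutes, I will hold it at −50 °C for 20 minutes, recool to −78 °C, and give it 2 hours with 1.5 equivalents of aldehyde. I can still pool the adducts for acetylation and elimination.

The precedent is narrow, so I will first try 15 mg each way. Good aldol conversion will not settle anything. I need both samples taken through DBU, their crude β-vinyl signals integrated, and E confirmed by an NOE from the α-methyl to the γ-protons.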